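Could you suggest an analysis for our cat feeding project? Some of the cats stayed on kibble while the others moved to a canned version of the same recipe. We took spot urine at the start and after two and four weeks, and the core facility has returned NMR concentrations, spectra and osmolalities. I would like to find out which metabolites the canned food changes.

Cats on canned food usually pass more dilute urine. Simply dividing by osmolality would therefore raise any dilution-independent signal in that group, twofold if osmolality halves, and you would credit the diet. Decide which metabolites can be divided first.

Begin with the thinnest urine from the canned group and confirm that the fitted peaks are real. Count readings under the quantification limit for every diet and week, because good baseline detection guarantees nothing later. Omit compounds that largely disappear, or compare them only where measurable. Mark scattered low readings but keep them, and censor nondetects instead of filling them in.

Then plot raw concentrations against osmolality with both axes logarithmic. You want a slope close to one. Look within each diet and week too, since a true increase can flatten the combined trend. There is no established threshold, so judge using confidence intervals and assay repeatability. List the flat compounds and study them undivided.

Model log(concentration/osmolality) for the rest, allowing for repeated sampling of cats. Reinspect any hit that rises just as 1/osmolality does.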